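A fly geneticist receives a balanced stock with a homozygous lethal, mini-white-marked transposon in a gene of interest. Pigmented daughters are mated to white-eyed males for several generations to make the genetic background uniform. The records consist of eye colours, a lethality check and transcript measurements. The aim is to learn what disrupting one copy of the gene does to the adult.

Suppose the chromosome carries the intended insertion A and an unlisted insertion B, with recombination fraction r. The balancer holds them together. Without it, a mother transmits both with probability (1 − r)/2, neither with (1 − r)/2, and each alone with r/2.

Pigment depends on position and copy number, so three coloured classes can appear. If A is palest, choosing dark eyes keeps AB and B while rejecting exactly the class wanted. If both insertions are recessive lethal, all three pass the lethality check. Expression cannot establish identity either, since A may lower the transcript by only a quarter, while a B line may exceed wild type.

Only the transposon's boundary with the gene is unique to A. It follows that you should breed every shade separately, comparing flies of equal age and sex, then test founders by PCR across that junction, with transposon-internal and genomic controls. Because AB is also positive, continue until one pigmented shade remains and retest.

How often B exists is unknown. With tiny r or matching shades, detecting it takes mapping or copy-number measurement.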